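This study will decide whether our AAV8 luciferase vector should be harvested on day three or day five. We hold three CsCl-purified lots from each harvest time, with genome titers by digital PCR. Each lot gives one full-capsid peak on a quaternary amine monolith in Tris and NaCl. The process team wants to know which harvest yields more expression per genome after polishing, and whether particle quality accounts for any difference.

The existing traces will not be accepted as evidence of uniformity. Full capsids with an externalized VP1 N-terminus survive CsCl banding and largely coelute with normal ones when magnesium is absent. Unequal amounts could contribute to a harvest effect unnoticed.

1. Every lot will be rerun at pH 9.0 with 10 mM MgCl₂ in both buffers, using a linear gradient to about 250 mM NaCl. We will not substitute 2 mM, which is unverified for AAV8.
2. Main and late peaks will be collected by position, neutralized promptly and reinjected to confirm their elution conductivities.
3. Intact particles will be probed with an antibody to the VP1-unique region, alongside a control heated at 60°C for 15 minutes.
4. The primary comparison will be main-peak transduction across several matched genome doses, reported with genome recovery.
5. Each lot's late genome fraction f and relative potency r will give its predicted polishing gain, 1/[1 − f(1 − r)], assuming additive activity.

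We anticipate gains of roughly a fifth or less, so a severalfold harvest difference would need another explanation. Lower late-peak potency is only weakly established, so r will be measured directly.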